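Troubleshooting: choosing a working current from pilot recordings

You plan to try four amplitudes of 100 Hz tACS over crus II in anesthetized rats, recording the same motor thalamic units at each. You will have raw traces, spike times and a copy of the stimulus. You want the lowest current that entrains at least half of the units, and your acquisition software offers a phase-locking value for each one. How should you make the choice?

Origin of the readings. The software turns each spike's stimulus phase into a unit vector and reports the length of their average. At this frequency, about three quarters of responsive thalamic cells fire in two clusters half a cycle apart. These pull against each other, so an effective current can look ineffective, and you could choose more than you need.

Remedy. Export the N phases θ for each unit at each amplitude and plot their histogram. Calculate the usual PLV1 = |mean(exp(iθ))| alongside PLV2 = |mean(exp(2iθ))|, which merges opposite clusters. Accept a unit as entrained when the larger value is above 4.2/√N, a workable cutoff that errs on the conservative side. Switching to a Rayleigh test on the original phases leaves the cancellation in place.

Verification. If PLV2 is the larger passing value, look at spike waveforms and residual artifact through the cycle, since contamination or missed spikes can also create two clusters. If you find either, improve artifact removal, for example by subtracting a moving 40-cycle average before spike detection, and score again.

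Decision. Choose the lowest amplitude at which half or more of the units pass.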